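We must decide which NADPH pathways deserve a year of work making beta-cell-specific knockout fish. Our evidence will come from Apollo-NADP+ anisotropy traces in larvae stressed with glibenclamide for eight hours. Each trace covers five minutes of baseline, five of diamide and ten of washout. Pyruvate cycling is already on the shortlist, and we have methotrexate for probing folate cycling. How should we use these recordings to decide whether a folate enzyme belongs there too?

Start from the signal. Anisotropy, r, falls as free NADP+ rises, and free NADP+ depends on both synthesis and reduction.

Suppose stress makes extra NADP+ through NAD kinase and recruits folate cycling to reduce it. Blocking folate cycling after that expansion leaves the extra NADP+ oxidised, so r settles low after washout. Pyruvate cycling still drives most recovery, so the half-time barely moves. Now suppose methotrexate is present throughout. Prolonged exposure can also inhibit NAD kinase, so the extra NADP+ may never form, and the deficit vanishes. You would wrongly drop folate from the shortlist.

It follows that you should keep eight hours of stress and give 50 µM methotrexate only in the last hour. Fit with free endpoints and calculate, for each fish:

P = r(20 min) − r(5 min)

Then calculate D = mean P with methotrexate − mean P with vehicle.

Shortlist folate if D is convincingly negative under stress and near zero without it. This argument rests on drug responses, so confirm with LY345899 and measure NADP pools before committing.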